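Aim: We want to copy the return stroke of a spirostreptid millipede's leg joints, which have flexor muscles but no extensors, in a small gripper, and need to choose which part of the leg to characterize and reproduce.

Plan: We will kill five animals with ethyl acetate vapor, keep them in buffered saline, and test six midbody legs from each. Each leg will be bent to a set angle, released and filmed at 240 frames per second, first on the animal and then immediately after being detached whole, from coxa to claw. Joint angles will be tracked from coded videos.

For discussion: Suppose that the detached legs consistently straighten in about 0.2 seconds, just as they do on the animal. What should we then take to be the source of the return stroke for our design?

A detached leg has lost its connection to the trunk, so an unchanged return would tell us that body pressure is unnecessary for the movement we filmed. However, a whole leg still contains joint membranes, hinges, flexor muscles, tendons and fluid, and each would lead us to a different gripper.

We can't quite assume that detachment removes pressure. If a leg is about half a millimeter wide, bending a joint displaces perhaps ten nanoliters. A narrow coxal opening plugged by tissue or clot could hold that in, letting our own bending pressurize the leg. The part being moved weighs only a fraction of a milligram, so a few hundred pascals could be enough to lift it. Matching times before and after detachment make this less likely, since accidental plugs should vary, but a natural constriction could behave consistently.

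The 0.2 seconds doesn't identify the material either. Something this small, on a lightly damped spring stiff enough to carry its weight, should return within a few hundredths of a second. A slower return suggests a spring working against internal drag, so the time mainly reflects the ratio of damping to stiffness. Very different structures could share that ratio. The camera is no limitation, since we get 48 frames per stroke.

Active contraction is an unlikely explanation, because flexors pull the wrong way. Passive muscle pushed into a shorter space might spring back a little, although we would expect its thin tendon to buckle. Ethyl acetate and saline could alter stiffness, so the speed may differ from that in life, but both tests share that treatment.

We would therefore conclude, with good confidence, that the return is passive and arises within the leg. Elastic cuticle at the joint is our best guess, but this result alone wouldn't justify copying it. Before choosing, we should cut some of the same legs down to single joints, open at both ends with the flexor tendon severed, and film them moving horizontally under saline. If they still straighten fully, we take the hinge and its membrane as the part to characterize and reproduce.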